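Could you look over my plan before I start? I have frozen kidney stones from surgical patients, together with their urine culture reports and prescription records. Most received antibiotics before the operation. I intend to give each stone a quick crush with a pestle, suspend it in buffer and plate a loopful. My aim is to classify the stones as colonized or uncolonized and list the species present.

The usual approach is a quick hand grind, and its flaw is that surviving organisms probably stay locked in the coarse pieces. A 10 µL loop takes just 1% of a 1 mL suspension, so a single colony stands for 100 colony-forming units (CFU) per mL. Colonized stones can yield only a few colonies, and slightly poorer release turns those into none. You could misclassify roughly a quarter of your positive stones.

The change that matters most is to use a bead beater. One short cycle appears to free more cells than it kills.

1. Use spare fragments to find the shortest run that makes a slurry on your machine. Begin with 15 seconds at about 8,000 rpm.
2. Weigh each specimen into a reinforced tube with metal beads. Add 1 mL of sterile 30% glycerol in phosphate-buffered saline, and prepare a blank without stone.
3. Beat once at your chosen setting.
4. Spread 10 µL on blood agar and 10 µL on MacConkey agar.
5. Incubate for 48–72 hours at 37°C in 5% carbon dioxide.
6. Identify everything that grows, however sparse, and multiply colonies by 100 to obtain CFU/mL.
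7. Consult the blanks and your urine reports. A species also found in the patient's urine supports real recovery, whereas an unmatched environmental organism suggests contamination.

The size of the benefit rests on thin evidence, and thorough grinding might narrow it. To check it yourself, randomly allocate equal-mass portions of some stones to each treatment, use equal buffer volumes, and apply the exact McNemar test to the disagreements.

Finally, label your negatives "no growth detected" rather than "uncolonized." These plates miss anaerobes and some fastidious organisms, as well as very small populations.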